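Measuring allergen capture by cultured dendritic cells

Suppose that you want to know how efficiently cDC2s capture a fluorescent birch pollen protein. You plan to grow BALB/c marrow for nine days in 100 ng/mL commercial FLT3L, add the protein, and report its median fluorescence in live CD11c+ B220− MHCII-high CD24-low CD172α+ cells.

In some FLT3L cultures, roughly half of this gate consists of CD115+ CX3CR1+ precursors that capture more antigen than cDC2s yet prime naive T cells weakly. A pooled reading can therefore overstate cDC2 uptake. Whether your strain and FLT3L produce them is unknown, so stain an unstimulated day 8–9 culture for both markers. If double-positive cells are rare, verify the antibodies on fresh marrow monocytes and keep your gate. If they are abundant, compare priming and survival among double-positive, double-negative and unsplit cells, and start by measuring allergen capture in the CD115− CX3CR1− fraction.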